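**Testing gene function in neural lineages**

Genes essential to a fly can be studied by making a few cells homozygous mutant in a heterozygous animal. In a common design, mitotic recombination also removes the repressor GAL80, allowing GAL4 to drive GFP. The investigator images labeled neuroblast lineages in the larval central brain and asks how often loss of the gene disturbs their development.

GFP alone cannot answer this question, because these neuroblasts can heritably silence tub-GAL80 without recombination. The resulting heterozygous lineages mimic unaffected mutants and may make up around a fifth of clones, depending strongly on the insertion. Genotype each clone, blind to phenotype, by loss of the gene product or of a GAL4-independent marker distal to the FRT on the GAL80 arm. Analyze verified mutants and report the failures. Before interpreting normal-looking clones, estimate the false fraction by dividing neuroblast clones per lobe in uninduced siblings by that in induced animals.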